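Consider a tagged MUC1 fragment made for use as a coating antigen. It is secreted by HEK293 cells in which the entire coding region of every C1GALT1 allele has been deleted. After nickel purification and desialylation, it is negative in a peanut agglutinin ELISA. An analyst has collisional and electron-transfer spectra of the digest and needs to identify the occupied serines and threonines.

Search with Tn, entered as HexNAc (+203.0794 Da), as the variable glycan on serine and threonine. Allow enough modifications to fill every candidate residue, assign positions from the electron-transfer fragments, and mark a site as ambiguous when the fragments cannot separate it from its neighbors.

A wider search is needed when cells lack only the chaperone COSMC. Such cells keep the synthase gene and may retain minor core 1 that appears in mass spectra despite a negative lectin assay. Their products should be searched for Hex1HexNAc1 (+365.1322 Da) as well. Laboratories disagree about this residual glycan, so check for it whenever you work with such a line.

The MUC1 fragment, however, comes from cells with no C1GALT1 coding sequence. There is no synthase to fold, with or without a chaperone, and therefore no reason to expect core 1 by that route. This is the appropriate knockout when core 1 must be absent. Complete the ordinary product check by confirming that the assigned compositions explain the observed masses, and report the Tn map.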